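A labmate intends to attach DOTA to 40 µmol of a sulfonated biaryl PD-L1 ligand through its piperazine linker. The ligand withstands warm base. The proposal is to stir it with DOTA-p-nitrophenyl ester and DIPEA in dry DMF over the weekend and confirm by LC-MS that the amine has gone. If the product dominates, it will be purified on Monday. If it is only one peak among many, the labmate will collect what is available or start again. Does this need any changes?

Collecting the expected peak, or giving up on a messy trace, overlooks material that has already coupled. In this reaction the other peaks can include the desired conjugate with one to three extra p-nitrophenyl groups on its chelator.

Monday's analysis should therefore include a search for amine + 386.18 + 121.02n, with n running from 0 for product to 3. Direct purification is fine when only n = 0 appears.

When the heavier members are present, the flask should be stirred at 70 °C for 3 hours before any evaporation or acidification. This removes the adducts for just this type of ligand, most likely by regenerating product. A second LC-MS should check that product has grown while they have shrunk. Stubborn adducts are worth trying with longer heating or a little water on an aliquot.

After cooling and solvent removal, use C18 HPLC with water/acetonitrile and 0.1% TFA, locating p-nitrophenol at 317 nm. A reasonable expectation is about 13 to 30 µmol. An advantage over immediate purification is unproven, but the route is workable. Add the mass search and heating step, and drop the rule about starting again.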